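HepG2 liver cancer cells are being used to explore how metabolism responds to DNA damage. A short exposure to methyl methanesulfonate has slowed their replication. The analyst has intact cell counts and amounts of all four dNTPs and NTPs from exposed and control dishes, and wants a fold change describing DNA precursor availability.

Dividing by summed NTPs is customary, but assumes they stay constant. Let d and n be the fold changes per intact cell in one dNTP and in summed NTPs. The normalized result is R = d/n. Doubling NTPs thus makes an unchanged dNTP appear halved.

Use R only when n is near 1. Otherwise, report d, which also avoids dilution by dead, empty cells. If ribonucleotide reductase keeps working while replication slows, expect d above 1 for some dNTPs, perhaps dCTP and dGTP. Evidence varies between laboratories, so calculate all four yourself.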